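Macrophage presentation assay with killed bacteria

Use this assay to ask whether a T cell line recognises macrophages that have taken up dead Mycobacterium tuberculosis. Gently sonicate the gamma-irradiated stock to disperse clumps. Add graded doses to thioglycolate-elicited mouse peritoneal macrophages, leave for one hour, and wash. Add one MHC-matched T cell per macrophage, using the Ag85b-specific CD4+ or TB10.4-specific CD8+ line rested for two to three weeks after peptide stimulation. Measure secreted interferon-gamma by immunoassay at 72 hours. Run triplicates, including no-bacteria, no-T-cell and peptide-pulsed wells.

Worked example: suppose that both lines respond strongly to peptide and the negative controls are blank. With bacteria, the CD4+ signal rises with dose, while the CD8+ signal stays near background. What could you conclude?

The peptide controls show that both lines are functional and that the macrophages carry the right MHC molecules. However, peptide bypasses uptake and processing, so these wells do not establish that bacterial antigen can reach either pathway.

One concern is that bacterial products induce IL-12 and IL-18, which can elicit interferon-gamma without antigen recognition. To explain this pattern, that effect would have to be substantial in one rested line and nearly absent in the other. Since effector CD8+ cells also respond to these cytokines, it is unlikely to dominate.

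Antigen supply matters more for the negative result. Dead bacteria no longer make or secrete TB10.4, so only protein remaining in the stock is available. Too little antigen and inefficient cross-presentation would both give a flat CD8+ curve. This limits the explanation, but does not invalidate the measurement of recognition.

The supported conclusion is that these macrophages process killed bacteria and present Ag85b on MHC class II to the CD4+ line, whereas the TB10.4-specific CD8+ line does not detectably recognise them at these doses, as judged by interferon-gamma. The result does not establish active immune evasion or predict recognition during live infection.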